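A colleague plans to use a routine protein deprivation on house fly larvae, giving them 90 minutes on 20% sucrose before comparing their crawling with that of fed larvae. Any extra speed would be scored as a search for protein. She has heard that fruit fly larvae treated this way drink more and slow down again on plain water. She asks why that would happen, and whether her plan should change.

The likely explanation is thirst. At 200 g/L, or 0.58 M, sucrose probably pulls water out of the tissues. The observations are firmer than that mechanism: foraging third-instar Drosophila melanogaster drink about twice as much after this treatment, and 15 minutes on water brings their crawling back to about fed levels without protein.

The recovery does not prove thirst, because moving larvae to water also ends sugar exposure and adds handling and time. Sugar load could be speeding them up, or handling could be slowing them down. Protein hunger may also work together with thirst.

For house flies, this is a reason to check. The present comparison changes protein, sugar and possibly water balance at once, so it needs the following revisions.

First, hold larvae for 90 minutes on their usual food, on sucrose-soaked paper or on water-soaked paper. Add complete food containing 20% sucrose as a fourth diet. Rinse quickly and consistently, in case washing rehydrates them.

Second, record crawling and run separate 15-minute dye assays for water and yeast. In D. melanogaster, both deprived groups speed up and eat more yeast, while the one on water drinks normally. Yeast intake stays normal on the sweetened complete diet, linking the appetite to missing nutrients. See whether house flies share that pattern.

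Third, and most important, divide one sucrose-treated batch between water and fresh 20% sucrose for 15 minutes. Use identical rinses, and track both beside fed larvae handled in the same way. A return to fed speed on water alone points to water balance or sugar load. A return in both points to handling or time, and continued fast crawling in both makes protein refeeding the next experiment.

The plan should go ahead with these additions, and extra speed alone should not be scored as a search for protein.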